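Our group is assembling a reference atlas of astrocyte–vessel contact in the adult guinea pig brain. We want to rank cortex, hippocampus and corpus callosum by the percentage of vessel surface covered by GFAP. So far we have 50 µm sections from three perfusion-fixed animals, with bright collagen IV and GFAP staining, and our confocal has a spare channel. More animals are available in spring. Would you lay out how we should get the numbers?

Coverage values arise when software builds a surface from the vessel stain and scores each patch for nearby GFAP. A vessel that fails to stain contributes nothing. In perfusion-fixed adult rat brain, collagen IV is often weakest or absent precisely where GFAP wrapping is heaviest, even in healthy tissue treated with pepsin. If guinea pigs share this pattern, your best-covered regions could be underestimated enough to change the ranking. The rat evidence is limited and qualitative, so this plan tests it in your species.

1. Give the spare channel to an independent vessel label. I would start with a cold-perfused fluorescent dextran–acrylamide cast. In mice, it fills almost the whole network, while tomato lectin may show only about three-fifths and gelatin–FITC–albumin can leave GFAP patchy and reduced in area. That guidance is also thinly supported.
2. Validate the label before committing the cohort, because everything else depends on it. It should survive processing and run unbroken through dense GFAP, and GFAP staining should match that of conventionally fixed animals.
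3. Generate surfaces from the new channel only. Filling holes with GFAP would select surface for being covered.
4. In pilot sections from every region, compare how much of the GFAP-rich and GFAP-poor vessel surface lacks collagen, matching caliber and depth in the section.
5. Measure the offset from the cast to clearly apposed processes, which includes the vessel wall. Use it to set one contact distance for the atlas.
6. For each animal and region, calculate 100 × surface area within that distance of GFAP / total vessel surface area.
7. Run the calculation again on collagen-positive segments. The difference estimates the bias. If collagen proves continuous along the cast, a collagen mask is acceptable.

Until then, present your existing sections as coverage of collagen-positive segments. Mention any gaps in the legends, without interpreting them as absent basement membrane.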